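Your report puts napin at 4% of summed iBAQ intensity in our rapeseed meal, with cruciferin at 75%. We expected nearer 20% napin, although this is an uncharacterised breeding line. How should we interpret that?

I wouldn't read the 4% as napin's share of protein by mass. It is probably an underestimate, although a low napin line is possible, since the ratio to cruciferin varies considerably in rapeseed.

iBAQ divides intensity by the number of theoretically observable peptides, so it approximates molar share. Your 20% is presumably by mass, but converting widens the gap, because napin is about 14 kDa against roughly 50 kDa for a cruciferin subunit. I'd consider these explanations, in order:

1. Napin may be poorly digested or detected. It is compact, disulfide bonded and yields few good tryptic peptides, so missing two or three matters greatly. Low coverage, frequent missed cleavages or absent cysteine peptides would point here. The fix is thorough reduction and alkylation under denaturing conditions, followed by Lys-C and trypsin.

2. The search may have missed some. Napin is a multigene family, and your line may carry variants absent from the database. All napin and 2S albumin groups should be summed, with iBAQ recalculated on mature chains, since precursor entries count peptides removed during processing.

3. Preparation may have lost it. Napin is very soluble and can remain in discarded washes or precipitation supernatants, while toasting changes extractability. Direct extraction in hot SDS with DTT, followed by SP3 cleanup, would test this.

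4. The meal may really be low in napin. Genotype and poor sulfur supply can both cause that, so check the growing conditions.

The quickest way to distinguish these is a Tricine gel of total SDS extract, alongside the extract used for MS and a known cultivar. Napin runs near 14 kDa unreduced, and near 9 and 4 kDa reduced. Strong bands in both your extracts implicate digestion or analysis, strong bands only in the total extract indicate preparation losses, and weak bands in both support a real difference.

For a defensible percentage, use targeted MS calibrated with purified napin and cruciferin. Until then, quote the figure only as a share of iBAQ intensity.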